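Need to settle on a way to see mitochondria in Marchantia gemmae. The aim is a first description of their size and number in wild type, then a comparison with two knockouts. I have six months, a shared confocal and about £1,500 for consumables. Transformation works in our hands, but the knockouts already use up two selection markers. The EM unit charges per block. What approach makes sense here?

I would use a stable, matrix-targeted fluorescent protein and image live gemmae. Your two markers need not prevent this, since Marchantia vectors offer hygromycin, chlorsulfuron, gentamicin and G418 selection.

1. Request an existing mitochondrial Citrine or GFP construct driven by MpEF1α, with a marker you have free. Both separate well from chlorophyll.
2. Transform regenerating thalli of wild type and both knockouts in parallel. Allow about three months to obtain gemmae from nonchimeric plants, and keep three independent, moderately bright lines per genotype.
3. Mount gemmae in water with a spacer and image immediately, because development starts once they leave the cup. Use a 60× or 63× water objective, roughly 0.1 µm pixels and 0.4 µm steps, scanning quickly to limit movement.
4. Sample about ten gemmae per line from several plants, always at the same distance from the notch. Measure number and size per cell in Fiji, record cell size, and treat lines as replicates.

While the lines grow, try 200 to 500 nM MitoTracker Orange for 30 minutes. It is also your fallback if a knockout regenerates poorly, although uptake can be patchy and depends on membrane potential. Stain all genotypes alike in that case, but take normal size from unstained reporter gemmae, since MitoTracker Red can make Arabidopsis mitochondria look longer. Whether Orange does so in Marchantia is uncertain, so compare stained and mock-stained gemmae in the reporter channel.

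Your budget should cover cloning, selection and dye. Save EM for a specific question about cristae, as thin sections give poor estimates of number and length.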